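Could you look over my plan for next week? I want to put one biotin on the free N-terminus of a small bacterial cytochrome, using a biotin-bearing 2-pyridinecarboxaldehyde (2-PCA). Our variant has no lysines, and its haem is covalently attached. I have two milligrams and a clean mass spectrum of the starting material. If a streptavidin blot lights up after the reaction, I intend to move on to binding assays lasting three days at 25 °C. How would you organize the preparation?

Each attached label adds a predictable mass, so a spectrum of the intact protein separates molecules with one biotin from those with two. Your blot would light up for either.

That matters even without lysines. On the lysine-free cytochrome CjX183-D, 2-PCAs leave roughly a quarter to two-thirds of the protein doubly labeled after dialysis, with the extra label at an unidentified site. It isn't established that other cytochromes share this behavior, but if yours does, you would be measuring binding with a mixture. Start with one aliquot.

1. Incubate 50 µM protein with 5 mM reagent, which is 100 equivalents, for 23 hours at 37 °C and pH 7.5. Take an intact mass spectrum.
2. Dialyze for 24 hours at 4 °C, accepting some label loss, and take another. This is the spectrum that decides selectivity, because extras can be temporary, as they are on RNase A and myoglobin.
3. Count the labels. Each dehydrated adduct adds the reagent's mass minus 18 Da. Include the forms that retain water and are 18 Da heavier.
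4. Keep the sample under dialysis for three days at 25 °C, then measure how much single label remains.

If extras survive the cold dialysis, or yield or retention is poor, repeat this with other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. Any of them can overlabel. Should ethynylbenzaldehyde do so, drop it to 10 equivalents, which can give single labeling at lower conversion.

A count won't give you the position. If that is critical, try digestion and tandem mass spectrometry first, although bound haem can hinder mapping. The alternative is to react and dialyze a control fully blocked at the N-terminus and nowhere else. Labeling of that control shows another site, while none points to the N-terminus.

Scale up with your present reagent if cold dialysis leaves no extras and enough single biotin lasts through day three.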